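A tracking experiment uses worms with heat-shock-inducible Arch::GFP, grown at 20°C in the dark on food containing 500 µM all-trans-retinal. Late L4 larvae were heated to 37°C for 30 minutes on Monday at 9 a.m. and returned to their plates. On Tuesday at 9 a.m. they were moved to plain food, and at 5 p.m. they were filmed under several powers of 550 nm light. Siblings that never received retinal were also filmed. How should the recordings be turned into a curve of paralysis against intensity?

Start from what makes a worm stop. It must contain Arch, that Arch must have bound retinal, and enough light must reach it. The fraction stopping reflects light sensitivity only when the first two conditions hold.

Let heat shock be time zero, and let w be the hour at which retinal is withdrawn. Free retinal seems to last until about w + 6 at most, whereas Arch becomes fully effective near hour 12. When w is between 0 and 3, the supply fades before much protein is ready, and essentially no worms stop.

Here w is 24, because the larvae went back onto their original plates until Tuesday. Accumulated Arch had ample time to load. Loaded Arch works for at least a day without further feeding, and filming took place only 8 hours after transfer. The ordinary calculation therefore applies.

1. Convert each power to intensity using I = P/A, with P in mW measured at the plate and A the illuminated area in mm². For a circular spot, A = πr².
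2. Apply one definition of stopping to every recording, and count the worms that were moving before the light came on.
3. At each intensity, calculate f = number that stopped / number counted. Attach a binomial confidence interval, since each animal gives a yes or no.
4. Do the same for the siblings without retinal. Their curve estimates stopping caused by light, heat or chance.
5. Plot both curves against I, and interpolate where the fed group crosses one half, provided background stopping is low.

As a rough guide, expect half to stop at 2–5 mW/mm² and nearly all at 11–16 mW/mm². Those ranges have limited support and may vary with the line, so report the values from your own curve. The feeding schedule calls for no correction or repeat.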